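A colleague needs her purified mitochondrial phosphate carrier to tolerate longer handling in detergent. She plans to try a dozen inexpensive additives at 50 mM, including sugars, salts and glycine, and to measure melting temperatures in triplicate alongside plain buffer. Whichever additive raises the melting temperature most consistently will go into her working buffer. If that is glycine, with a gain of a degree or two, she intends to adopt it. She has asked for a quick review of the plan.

The plan is sound. Glycine at this concentration stabilizes mitochondrial carriers whose substrates are unrelated to it, which causes trouble when someone reads a small rise as substrate recognition. Such a claim would need a comparison with other carriers. She, however, only wants a more stable protein, and a reproducible rise serves that purpose whether or not other carriers share it. Plain buffer is therefore the right control. She should subtract its mean melting temperature from the mean for each additive, and use glycine if it comes out best.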